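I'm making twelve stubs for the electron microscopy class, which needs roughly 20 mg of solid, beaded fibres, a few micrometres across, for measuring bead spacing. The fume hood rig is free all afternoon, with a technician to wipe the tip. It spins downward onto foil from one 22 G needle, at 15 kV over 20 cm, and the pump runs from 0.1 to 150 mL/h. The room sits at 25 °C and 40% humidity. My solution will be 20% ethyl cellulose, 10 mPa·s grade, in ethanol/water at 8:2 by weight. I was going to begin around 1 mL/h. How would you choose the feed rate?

At 20% polymer, 20 mg of fibre requires about 0.1 g of solution, or a little over 0.1 mL. A feed of 1 mL/h delivers that in roughly seven minutes. Even if half misses the usable foil, collection takes about a quarter of an hour, so with the whole afternoon available there is nothing to gain from the pump's upper range.

The solution first waits in the droplet at the needle tip. At this rate, a few microlitres are replaced in around ten seconds, while the hood draught strips ethanol from the surface. The remaining liquid becomes richer in water, which does not dissolve ethyl cellulose, so a skin may form and interrupt the jet. That would threaten a long, unattended run, but this one is short and has a technician to clear the tip with the voltage off. A much slower feed would lengthen the wait and encourage skinning.

Once drawn into the jet, the liquid thins and dries over 20 cm. The short chains of this low-viscosity grade offer limited resistance to capillary instability, which favours the beads the class wants. At 25 °C and 40% humidity, a fine jet carrying so little solvent should solidify in flight, helped by the same water enrichment that skins the droplet. A much faster feed might keep the tip clearer, but would raise the risk of wet, fused fibres and of drops falling straight onto the foil below.

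After landing, the fibres only need to keep their shape and remain distinguishable. Their exact diameter and bead spacing cannot be calculated from these settings, but a measuring exercise tolerates a broad spread, and beads on fibres a few micrometres wide are visible by light microscopy.

Start at 1 mL/h as planned, and inspect a few seconds of deposit caught on a glass slide. If the strands are wet or fused, halve the rate, and if they are too fine or the cone keeps emptying, double it. Otherwise, leave the pump alone and collect for about fifteen minutes.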